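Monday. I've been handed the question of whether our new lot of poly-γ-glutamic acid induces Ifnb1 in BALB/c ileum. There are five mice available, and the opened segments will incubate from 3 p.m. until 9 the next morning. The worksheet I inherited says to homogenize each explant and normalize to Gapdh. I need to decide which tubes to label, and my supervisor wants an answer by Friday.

Where will the responding cells be by morning? Villi slough into the medium, so homogenizing only explants could make me reject a working lot. I need two tubes per well.

I'll spin the medium plus rinses cold, trying 500 × g for five minutes, and inspect a spare pellet for villi. Pellets get lysed promptly, and walls get extracted apart to avoid diluting any induction. Each fraction needs its own untreated comparison from the same mouse. I'll match Peyer's patch status too, since villi from segments with patches may react more.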